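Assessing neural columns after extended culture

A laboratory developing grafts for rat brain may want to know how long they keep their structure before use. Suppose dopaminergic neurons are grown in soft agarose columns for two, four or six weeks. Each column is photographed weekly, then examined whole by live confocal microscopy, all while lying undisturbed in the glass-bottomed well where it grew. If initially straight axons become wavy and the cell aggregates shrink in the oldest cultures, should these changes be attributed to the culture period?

They should. A similar appearance needs a different reading in implanted material, because delivery through an open needle into rat brain occasionally compresses the aggregates of agarose-encased grafts and leaves their axons wavy. That effect, known from a modest amount of descriptive histology, is the reason for covering the needle tip during implantation.

The columns in this example never leave their wells. They are not drawn into a bore, carried through tissue or released from a needle, so no stage of delivery has acted on them. A change between one image and the next is a change that developed in culture.

The analysis is therefore the conventional one. Measure the length and width of each aggregate, and express axon waviness as traced path length divided by the straight distance between the ends of the trace. A straight axon scores one. Average the traces within each column, treat the column as the experimental unit, and compare the three ages. Set the maximum culture period at the oldest age at which the columns still meet the laboratory's structural criteria.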